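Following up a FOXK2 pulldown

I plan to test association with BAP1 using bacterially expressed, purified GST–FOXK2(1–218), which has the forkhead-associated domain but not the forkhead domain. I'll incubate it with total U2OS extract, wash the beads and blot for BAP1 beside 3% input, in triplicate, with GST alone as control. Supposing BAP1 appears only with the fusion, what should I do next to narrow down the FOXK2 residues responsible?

DNA in an extract can bridge proteins, but this bait lacks the DNA-binding forkhead domain, so bridging is unlikely. The result supports a protein-mediated association with residues 1–218, where the forkhead-associated (FHA) domain is the obvious candidate. FHA domains typically recognise phosphothreonine, which BAP1 or a partner from the extract could supply.

Next, repeat the pulldown with equal amounts of GST fusions containing the intact FHA domain with short margins, each flank alone, and residues 1–218 with the conserved phosphate-binding FHA arginine changed to alanine. Binding by the isolated domain, together with loss of binding by a soluble, folded point mutant, would identify the FHA pocket as the site responsible.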